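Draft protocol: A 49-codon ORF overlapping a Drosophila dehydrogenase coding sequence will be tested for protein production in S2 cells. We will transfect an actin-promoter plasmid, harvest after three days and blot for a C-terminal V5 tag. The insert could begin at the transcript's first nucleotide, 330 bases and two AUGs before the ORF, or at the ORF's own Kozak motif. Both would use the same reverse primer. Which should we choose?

Comments: The options differ in how much of a signal's natural setting they preserve. Tidying that setting removes whatever assists the signal along with whatever competes with it, and the balance can't be read from the motif. The shorter insert loses two rival starts but also some 300 untested bases. Should those matter, a translated ORF could be scored as noncoding.

In human cells, an internal ORF reduced to its Kozak context can be skipped so often that no protein is detected, while native upstream sequence restores it, extra AUGs notwithstanding. This is unexplained and thinly documented, and flies may differ. Prefer the longer insert, and check the choice as follows.

1. Clone the long insert, the short one for comparison, and a long version with both upstream AUGs mutated.
2. Measure protein and mRNA from each plasmid in S2 cells. Don't substitute transfected RNA, which can narrow the long leader's advantage, or an extract, which can reverse it.
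3. Mutate the ORF's own AUG, which should abolish the band.
4. Use the intact leader to judge natural expression, and try the AUG-free one if you need more protein.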